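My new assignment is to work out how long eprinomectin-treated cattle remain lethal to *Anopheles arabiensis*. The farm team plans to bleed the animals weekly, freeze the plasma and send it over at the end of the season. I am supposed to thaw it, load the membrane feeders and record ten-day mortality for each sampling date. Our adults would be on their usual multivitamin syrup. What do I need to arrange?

A quick result would present the kill from plasma as the kill from biting a cow, and could make the effect seem too long or too short. With ivermectin near the LC50, spiked human plasma kills fewer *An. dirus* than whole blood but more *An. minimus*. Feeding and drug-free survival are similar, so good controls wouldn't reassure me. My drug, mosquito and treated animals all lie outside where that is established. I'll start from the ivermectin procedure and check it here, without borrowing either species' correction.

The meal matters most, so I'll ask for fresh whole blood on each sampling day. Freezing whole blood is a poor bet, given that both of those species mostly refuse it.

For rearing, I'll give 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then only 10% sucrose. Syrup continued up to the pre-feed fast lifts the ivermectin LC50 of *An. dirus* by roughly 70%, and I don't want to risk something similar.

Some dates may have to rely on stored material. My first candidate is plasma frozen at collection and mixed with fresh, compatible cattle red cells to a hematocrit of 0.35, although it isn't proven equivalent to blood. The meal concentration is plasma concentration × (1 − 0.35), so 20 nM plasma gives 13 nM.

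To locate the LC50, I'll run a spiked blood series. I'll begin with the ivermectin recipe, diluting DMSO stock in human AB-positive plasma in amber glass and adding one part to 99 parts blood, and I'll confirm the eprinomectin concentrations.

Then I'll split one cohort between fresh blood from a treated animal and its reconstituted plasma, matched for final concentration near that LC50. Each meal gets a drug-free control, and I'll score ten-day mortality in three replicates.

I'll book weekly fresh-blood deliveries now, and leave the plasma in the freezer until that calibration supports using it.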